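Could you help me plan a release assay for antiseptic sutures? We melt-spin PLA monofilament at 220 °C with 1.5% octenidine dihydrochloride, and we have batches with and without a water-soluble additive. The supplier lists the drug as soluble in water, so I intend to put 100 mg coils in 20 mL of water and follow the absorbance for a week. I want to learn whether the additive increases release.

Make 2 wt% Tween 20 your main medium. The supplier's figure describes powder that has never been through your spinneret. After such heating, octenidine can keep its activity while dissolving so poorly that both batches would look nearly empty in water, even if one could release most of its load.

Begin by holding some drug at 220 °C for your melt residence time, including any compounding pass. Determine its solubility, S, in the Tween solution at 37 °C. Each coil nominally carries 1.5 mg, and you need a volume of at least 3 × load / S. Your 20 mL therefore suffices if S reaches 0.225 mg/mL. Otherwise, increase it.

Shake the coils at 37 °C, replace every aliquot, and include the withdrawn drug in your totals. Tween can absorb at 280 nm, so prepare standards in it and soak unloaded sutures as blanks. Finish by extracting the coils.

Keep water and simulated wound fluid as parallel arms, since surfactant probably flatters tissue delivery. This advice rests on little evidence, so check your powder's water solubility before and after heating.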